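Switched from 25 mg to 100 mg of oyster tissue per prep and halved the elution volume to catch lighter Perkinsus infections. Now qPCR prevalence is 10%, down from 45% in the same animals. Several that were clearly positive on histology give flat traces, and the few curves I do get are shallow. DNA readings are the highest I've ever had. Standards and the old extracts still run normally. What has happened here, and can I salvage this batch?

You've almost certainly inhibited the PCR, and the batch is probably salvageable. Each reaction now gets up to eight times as much oyster DNA and polysaccharide, which explains the shallow curves and lost positives. Discard the 10% figure.

Run several histology positives neat, at 1:10 and at 1:50, alongside wells spiked with a known standard. Recovery on dilution confirms inhibition. Rerun the whole batch at the lowest dilution that works, aiming for roughly 100 ng DNA per reaction, with 0.4 µg/µL BSA.

If spikes remain delayed, use an inhibitor removal column. If spikes recover but known positives don't, overloading probably compromised lysis or binding, so re-extract at 25 mg.

To catch lighter infections, homogenise the larger piece, extract a 25 mg equivalent and run extra PCR replicates.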